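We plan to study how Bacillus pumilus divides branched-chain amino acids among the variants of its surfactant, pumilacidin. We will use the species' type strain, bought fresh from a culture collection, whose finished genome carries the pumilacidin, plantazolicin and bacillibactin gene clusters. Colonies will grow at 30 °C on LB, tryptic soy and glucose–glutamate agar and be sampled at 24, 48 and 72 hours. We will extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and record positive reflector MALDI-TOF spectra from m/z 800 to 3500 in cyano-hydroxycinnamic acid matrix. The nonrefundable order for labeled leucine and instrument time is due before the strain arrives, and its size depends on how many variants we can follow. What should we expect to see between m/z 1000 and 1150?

The obvious expectation is a ladder of pumilacidins. The form with a C15 fatty acid and terminal valine has a neutral mass near 1035.7, giving 1035.7 + 1.0 = 1036.7 protonated and 1035.7 + 23.0 = 1058.7 with sodium. Homologs would follow at 14 Da intervals, with potassium adducts alongside.

Could our method miss them? That seems unlikely, since acidified acetonitrile and this matrix suit lipopeptides, and three media over three days give reasonable coverage of nutrition and timing. Intact bacillibactin and plantazolicin fall outside the window, so they should not confuse us.

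But that ladder describes producing isolates, and all we know is that our strain carries the cluster. A type strain is chosen to anchor a name, and may have spent decades in culture without selection for surfactant. Bacillus subtilis 168 retains its surfactin synthetase genes yet makes none, because sfp is defective. A comparable lesion, a synthetase frameshift or faulty ComP–ComA signaling could silence ours. Buying a fresh culture would not repair an inherited defect, nor would changing media. The other two clusters are likewise evidence only of genes, so we cannot dismiss this risk.

Even with production, could we count variants from peaks? Not directly, because leucine and isoleucine have identical masses, and replacing valine with either adds the same mass as lengthening the fatty acid by one carbon.

So we should plan for a window that may show little or no pumilacidin. Nonproduction is an inferred risk, perhaps around even odds, but we have no demonstrated variants on which to size a purchase. We should postpone the nonrefundable order, even if that costs us this instrument slot, until we have unlabeled spectra from the strain alongside a confirmed producer, and then order for the variants we actually see.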